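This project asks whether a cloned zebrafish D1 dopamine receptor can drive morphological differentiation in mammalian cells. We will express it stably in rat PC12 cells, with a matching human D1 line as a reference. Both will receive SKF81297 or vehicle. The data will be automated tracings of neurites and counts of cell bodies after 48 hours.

**Eligible cultures.** PC12 cells carrying D1 can extend neurites unprompted despite stable selection, apparently because they release dopamine. A simple comparison with vehicle could therefore make a working receptor appear inactive. The main analysis will use cultures kept in 10 µM haloperidol from transduction through seeding, washed thoroughly the next day, and then held continuously in 10 µM reserpine to deplete dopamine.

**Primary outcome.** With L defined as neurite length per cell, we will calculate for each line:

Response = L(reserpine + 10 µM SKF81297) − L(reserpine + vehicle).

**Preliminary validation.** Support for this design is limited to one engineered line, and the fish receptor may differ in drug sensitivity. We will first test whether haloperidol and SCH-23390 lower its baseline, then pilot the washes.

**Interpretation.** If an antagonist lowers baseline growth but reserpine does not, we will suspect incomplete depletion or constitutive activity. If agonist fails to restore growth in the human reference line, we will investigate toxicity and haloperidol carryover before judging the fish receptor.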